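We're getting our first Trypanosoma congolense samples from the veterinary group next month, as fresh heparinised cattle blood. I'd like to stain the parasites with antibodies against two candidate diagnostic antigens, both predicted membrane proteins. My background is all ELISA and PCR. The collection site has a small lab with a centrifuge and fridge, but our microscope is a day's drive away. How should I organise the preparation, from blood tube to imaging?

Fix at the collection site, ideally within a few hours of bleeding, and stain back home. Parasites are often scarce, so spin the blood at about 1,500 g for 10 minutes, collect the buffy coat with the uppermost red cells (T. congolense sticks to them), and wash in PBS with 1% glucose.

Prepare each sample two ways, since the surface coat can hide membrane antigens. Air-dry thin smears, fix in methanol for 5 minutes and pack with desiccant. Chill the remainder (bring ice), fix in ice-cold 2% formaldehyde for 15 minutes, wash, and transport chilled in PBS for settling onto poly-L-lysine slides. Cold fixation can improve antibody access through the T. brucei coat. T. congolense may differ, so compare a portion fixed at room temperature.

Block with 1% BSA, apply primary (try 1:100) and fluorescent secondary for an hour each with washes, add DAPI and image at 63x or 100x. Include uninfected blood and pre-immune controls, and rehearse beforehand.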